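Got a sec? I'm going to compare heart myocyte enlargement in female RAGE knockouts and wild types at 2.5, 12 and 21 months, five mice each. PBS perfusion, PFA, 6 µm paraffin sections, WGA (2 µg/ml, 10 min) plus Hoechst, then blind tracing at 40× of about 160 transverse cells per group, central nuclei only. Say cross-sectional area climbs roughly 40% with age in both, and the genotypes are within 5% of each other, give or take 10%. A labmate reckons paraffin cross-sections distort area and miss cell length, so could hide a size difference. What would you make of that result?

WGA marks sugars on the cell surface and surrounding matrix, so the measurement is the area inside each outline after processing. Paraffin embedding does shrink that area, but a shared proportional shrinkage cancels when genotypes are compared. Oblique cuts inflate it, although a 20° tilt adds only about 6%, and selecting transverse profiles with central nuclei limits the variation. To conceal a true difference of, say, 25%, processing would have to shrink one genotype by an extra fifth. Nothing here suggests that, and the 40% rise with age shows that the method registers enlargement.

Could something else supply that rise? Older hearts have more WGA-positive matrix, which could inflate outlines if included. However, 40% more area means about 18% more diameter, roughly 3 µm on a 15 µm cell. Tracing the inner edge at 40× should not produce an error that large. Without real enlargement, the sections would show thicker borders around interiors of unchanged size.

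Length is indeed invisible in cross-section. A genotype difference confined to elongation would be missed, but nothing given points to one, and it would not alter the finding about thickness. Isolated-cell measurements would be needed only for a claim about length or total volume.

The result supports similar age-related thickening of myocytes in both genotypes, so RAGE is not required for that enlargement in these females. Had the knockout prevented it, old knockout cells would be nearly 30% smaller than wild type, well outside the observed range. With the mouse as the unit, differences of up to roughly 10–15% remain possible, so the appropriate statement is that cross-sectional area rises about 40% with age, with no large genotype effect.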